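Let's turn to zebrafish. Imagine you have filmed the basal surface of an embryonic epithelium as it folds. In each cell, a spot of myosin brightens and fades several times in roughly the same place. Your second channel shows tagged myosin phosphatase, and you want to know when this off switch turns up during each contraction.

Think of people in a room crowding around a speaker. The head count never changes, so to notice the crowd you have to count near the speaker. Phosphatase does this in fly follicle cells, gathering where myosin is rich while its basal total stays nearly constant. Draw a mask over most of the cell and the emptying areas cancel the filling one. We can't assume fish are the same, so we measure both ways.

Align each cell on its centroid and average the myosin movie. From that picture alone, draw a little square inside the half-maximum boundary of the brightest medial spot. Leave it there, because chasing bright pixels can invent a correlation. Measure both colors in the square and the whole cell, correct bleaching, and divide by the means. Now slide the phosphatase trace against myosin. The shift with the highest correlation is your delay.

If only the square oscillates, suspect redistribution. If both do, suspect recruitment from outside the plane. And test yourself by enlarging the square, because a redistribution signal should fade.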